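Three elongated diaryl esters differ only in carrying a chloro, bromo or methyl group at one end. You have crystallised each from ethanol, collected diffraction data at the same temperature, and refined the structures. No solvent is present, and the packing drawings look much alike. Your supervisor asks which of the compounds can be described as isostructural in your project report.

Above all, check that the match covers the whole crystal: every molecule must belong to the 3-D construct found by XPac, and a Mercury cluster of 20 to 30 molecules must overlay in full.

**Question 1. Why is a routine run of either program insufficient?**

A construct is a periodic arrangement common to two crystals. Alternate molecules can form one in three dimensions even when those between them differ. A small dissimilarity index cannot rule this out, since it is calculated from matched molecules, and the lack of solvent is no protection. Mercury would expose those differing neighbours, but its usual 15 molecules may all come from one double layer of these long esters. Different stacking would then go unseen.

**Question 2. How should you carry out the comparison?**

Take each of the three pairs in turn, because similar substituents do not guarantee identical packing, and different pairs may share different layers. Run XPac on equivalent core atoms with default tolerances, then look for molecules omitted from any 3-D construct.

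In Mercury's Crystal Packing Similarity tool, permit molecular differences and start at 20% distance and 20° angle tolerances. Use no fewer than 20 molecules, and preferably 30 for very long esters if your computer can manage it. Display the cluster and increase its size if it remains inside a double layer. Review marginal mismatches to assess the tolerances. Note how many molecules match alongside the root-mean-square deviation (RMSD), which applies only to them. Finally, compare the cells in the same setting and follow up any axis that doubles.

**Question 3. What may your report say?**

For a pair passing both tests, state that it is isostructural, with a 3-D construct including all molecules. Supply the dissimilarity index, matched count, RMSD, atom selection and tolerances. If you have run only XPac, claim just a shared 3-D construct. If the results conflict, explain which subset or layer is shared and how the rest differs.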